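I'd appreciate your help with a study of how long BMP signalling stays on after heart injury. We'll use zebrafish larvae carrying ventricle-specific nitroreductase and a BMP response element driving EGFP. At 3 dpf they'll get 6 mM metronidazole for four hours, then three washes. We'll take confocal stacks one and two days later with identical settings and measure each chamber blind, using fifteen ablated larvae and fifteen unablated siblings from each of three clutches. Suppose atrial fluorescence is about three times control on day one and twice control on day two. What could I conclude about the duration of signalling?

Let's put the two clocks side by side. Once BMP receptors fall silent, phosphorylated Smad1/5/9 declines within roughly an hour or a few hours. Reporter mRNA lasts some hours longer, but ordinary EGFP has a half-life of roughly a day, and can persist longer in larvae. What we image is therefore accumulated production over the previous day or more.

Now we subtract the control level. The excess is two units on day one and one unit on day two, so it halves in 24 hours. If control brightness is fairly steady, that is just what we would expect from EGFP decay with no extra signalling at all after the first image. Even a pulse that ended well before day one could give both readings. If EGFP were instead lost with a 12-hour half-life, only half a unit would remain, and we would need continuing production to explain the rest. The conclusion thus depends on a loss rate we haven't measured, and its likely value accounts for the whole result.

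We should also allow for changes in the atrium itself. Cell division and stretching after ventricular failure can dilute the signal, while control brightness may change with development. Over one day these are probably smaller effects, and we can't count on them to clear the old EGFP.

We could conclude that injury increased atrial BMP reporter output at some point before the day-one image, but not that signalling lasts two days, or even that it is still raised on day one. To measure duration, we should fix ablated and control siblings at about 0, 6, 12, 24, 36 and 48 hours after washout and stain for phospho-Smad1/5/9 or egfp mRNA. A destabilised reporter would help for live imaging. We could also add DMH1 to both groups on day one: if the day-two excess survives effective BMP blockade, it is leftover EGFP.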